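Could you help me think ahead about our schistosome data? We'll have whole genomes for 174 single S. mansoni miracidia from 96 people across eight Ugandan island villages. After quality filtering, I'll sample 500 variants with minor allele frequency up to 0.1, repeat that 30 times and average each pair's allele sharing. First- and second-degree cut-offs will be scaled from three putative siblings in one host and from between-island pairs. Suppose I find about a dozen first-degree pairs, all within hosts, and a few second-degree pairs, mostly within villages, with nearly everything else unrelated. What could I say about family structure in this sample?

Unrelated parasites seldom share uncommon alleles, whereas first-degree relatives share roughly half and second-degree relatives a quarter. Three putative siblings give only a rough calibration, which could shift borderline pairs, especially second-degree ones. However, the gap between siblings and unrelated pairs is wide, and a misplaced cut-off would not make the strongest matches fall exclusively within hosts, which account for a tiny fraction of your roughly 15,000 pairs.

You could say that the sample is largely unrelated, with a few sibling groups within individual people, as expected from eggs of the same worm pair. The second-degree pairs tentatively suggest some local transmission, but no large families dominate your sample.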